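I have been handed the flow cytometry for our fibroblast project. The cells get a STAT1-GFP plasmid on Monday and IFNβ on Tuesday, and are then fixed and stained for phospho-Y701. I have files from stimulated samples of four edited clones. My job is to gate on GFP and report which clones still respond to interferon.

That gate selects cells carrying extra STAT1, which can become phosphorylated without type I interferon signaling. An unresponsive clone could therefore stain positive. This varies between labs for unknown reasons, so I need to test our cells.

I will rerun the clones beside parental and IFNAR1-knockout cells, each with and without IFNβ. Within matched GFP gates, I will divide treated phospho signal by untreated. If knockout staining climbs with GFP despite correct compensation, I will suspect overexpression and judge the clones by endogenous STAT1 in untransfected cultures.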